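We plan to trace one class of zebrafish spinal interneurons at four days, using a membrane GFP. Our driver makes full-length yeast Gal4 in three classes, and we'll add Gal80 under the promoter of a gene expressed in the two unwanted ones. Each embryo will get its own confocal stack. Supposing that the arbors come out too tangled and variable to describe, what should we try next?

Most people would first ask whether your activator carries the region that Gal80 binds, but full-length Gal4 does.

I'd look instead at your reliance on an inhibitor to make something vanish. Inhibition often leaves some activity, and a sensitive readout makes that remainder conspicuous. In cultured cells, a dose of the drug LDN-193189 that abolishes a signal triggered by one growth factor only weakens the same signal triggered by another, possibly because a neighbouring receptor helps out.

Your inhibitor is Gal80, and accumulating GFP is the sensitive readout. If a supposedly silenced class still glows, you will give its branches to your target and overestimate the arbor.

For your fish this is only a suspicion, but in flies Gal80 can fail in whole groups that express its namesake gene, probably because repressor and activator levels vary. Clk206-GAL4 with cry-GAL80 should leave only the clock neurons called DN2s, yet s-LNvs and DN1as stay labelled too.

So put all three classes back on your scoring sheet. Counterstain for class markers, list the labelled cell bodies in each embryo, and drop a class only when it lacks GFP. Where unwanted cells persist, account for their known branches first, assign the rest provisionally, and leave shared paths unassigned. Then confirm the arbor, especially its tips, with an independent, narrower driver.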